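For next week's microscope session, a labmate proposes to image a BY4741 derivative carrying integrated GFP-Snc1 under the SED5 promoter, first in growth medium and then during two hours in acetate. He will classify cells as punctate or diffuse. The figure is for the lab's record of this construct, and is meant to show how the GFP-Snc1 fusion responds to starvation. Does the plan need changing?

His reporter is the right one. Weakly expressed GFP-Snc1 misleads when it is used to ask whether acetate-starved cells still have compartments carrying a v-SNARE. It goes diffuse in nearly all of them, even though GFP-Snc2 remains bright on a few enlarged puncta. Here, however, the subject of the figure is the GFP-Snc1 fusion itself. Its dispersal is the very behaviour he wants to document, and GFP-Snc2, which reports only on Snc2, cannot supply that information.

He can run the session in the ordinary way.

1. He should image the growing culture first. This fusion is faint and mostly diffuse even before starvation, so the starting fraction of cells with foci is essential to the comparison.
2. He should choose exposure settings and a rule for calling a focus, then hold both fixed. An untagged culture will show how much of the faint signal is background.
3. He should transfer the cells to 2% potassium acetate and collect images within the first 45 minutes and again in the closing half hour. The change is quick, so the first images should be taken promptly.
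4. He should count the fraction of cells with foci at each time, keeping diffuse cells in the denominator. He can expect very few starved cells to be punctate.
5. He should compare these counts with the same strain during growth. Pictures of overexpressed Snc1 lighting up the bud membrane are an unsuitable baseline, since the constructs and conditions differ as well as the expression.
6. He should write the legend as a description of this fusion, giving the strain, promoter and timing. Diffuse fluorescence does not establish that native Snc1 is absent or inactive, or that any compartment has disappeared.

The plan answers the question he is asking, and he should proceed with GFP-Snc1 as proposed.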